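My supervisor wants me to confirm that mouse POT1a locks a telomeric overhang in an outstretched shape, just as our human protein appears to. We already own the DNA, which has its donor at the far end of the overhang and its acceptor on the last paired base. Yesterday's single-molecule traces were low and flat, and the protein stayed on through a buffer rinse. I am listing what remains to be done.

Surviving a rinse shows that the protein holds on, but the complex may still bend. Its free end could touch down on a stretch of duplex that my acceptor barely senses, leaving the traces low. FRET falls off so sharply that a dye a few bases away might show big jumps from the same motion. I will therefore order versions with the acceptor roughly four and eight pairs deeper, keep the donor as it is, and compare single traces from all three in matched runs. The word "outstretched" has to wait for that comparison, whichever way it turns out.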